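A cutoff that suits fast responses will record slow ones as absent. Bacterial geneticists meet this when they spread mutants around an antibiotic and look for colonies in the cleared area. Most drugs give an answer in two days. Under sulfonamides, resistant cells grow so sluggishly that plates need about a week. The early plate is accurately read, but cannot separate "never" from "not yet". We ask users to bear that in mind with requests like this one.

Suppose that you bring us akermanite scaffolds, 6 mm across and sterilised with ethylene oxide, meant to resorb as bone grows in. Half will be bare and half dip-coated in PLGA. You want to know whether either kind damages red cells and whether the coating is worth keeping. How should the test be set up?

Your samples act on their surroundings continuously, so any harm may take time to show. A standard assay of one to three hours corresponds to the two-day plate, and late lysis to the missing colonies. You could pass both materials and abandon a useful coating.

Scaffolds of this kind can be equally non-hemolytic at one hour, yet substantially and unequally hemolytic at 24 hours. Book both times, with separate triplicates. As a starting point, use 90 mg of scaffold in 0.9 mL of 1% washed cells at 37 °C. Include saline controls, water-lysed controls and cell-free scaffold blanks for each time, and decide about the coating from the 24-hour values.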